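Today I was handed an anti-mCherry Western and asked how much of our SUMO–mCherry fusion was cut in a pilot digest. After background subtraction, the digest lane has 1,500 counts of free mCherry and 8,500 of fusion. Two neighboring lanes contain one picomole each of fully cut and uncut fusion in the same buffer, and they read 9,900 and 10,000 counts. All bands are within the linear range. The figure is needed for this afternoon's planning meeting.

What I need is equal signal per molecule from both species. When a blot detects free mCherry poorly compared with its parent, the band ratio can understate cutting severalfold. Here the neighboring lanes settle the matter, because equal molar amounts on this very membrane give a relative response of 9,900/10,000, which is essentially 1. The faint product band really does mean that little product formed. I will use the ordinary ratio, 1,500/(1,500 + 8,500), and take 15% cleavage to the meeting.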